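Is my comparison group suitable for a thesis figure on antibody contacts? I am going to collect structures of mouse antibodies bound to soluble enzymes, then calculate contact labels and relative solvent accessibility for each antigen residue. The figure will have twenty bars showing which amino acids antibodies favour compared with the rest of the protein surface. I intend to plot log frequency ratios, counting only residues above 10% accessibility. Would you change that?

Your comparison is right. Dropping buried residues is costly when the values are summed over a structure to rank all its residues, where it lowers AUC. Your bars describe preference among surface residues, and including the core would confuse that preference with exposure. Leucine, for example, could look disfavoured simply because it is often buried.

Apply the same cutoff to both groups. For each amino acid, divide its frequency among exposed epitope residues by its frequency among exposed non-epitope residues, and plot the logarithm. Go ahead with the surface background.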